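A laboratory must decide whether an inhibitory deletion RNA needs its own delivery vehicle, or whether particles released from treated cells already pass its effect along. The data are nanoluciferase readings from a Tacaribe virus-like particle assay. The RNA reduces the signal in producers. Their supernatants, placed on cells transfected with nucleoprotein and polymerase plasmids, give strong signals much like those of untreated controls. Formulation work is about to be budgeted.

The recipients were given extra replication proteins, which changes what their brightness measures.

As a simple illustration, write signal as S = m × a, where m is minigenome delivered and a is light produced per delivered copy. Dividing treated by control gives R = (treated m / control m) × (treated a / control a).

Reduced packaging lowers the first factor. When machinery is scarce, competition can lower the second. Abundant machinery may remove that competition, and amplification to a plateau lets fewer copies each yield more light, cancelling the first factor. R can thus approach one despite real interference.

It follows that the budget decision needs R from untransfected recipients. Put the same supernatants on untransfected and supplemented cells, each with its own untreated control. Require the untransfected control to track dilution and clearly surpass background from producers without polymerase. An R below one there means the effect carries over.

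Showing that the RNA itself acts in recipients also requires particle RNA measurements and matched minigenome input. The mechanism above is unproven, and evidence for masking is sparse, so compare both ratios.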